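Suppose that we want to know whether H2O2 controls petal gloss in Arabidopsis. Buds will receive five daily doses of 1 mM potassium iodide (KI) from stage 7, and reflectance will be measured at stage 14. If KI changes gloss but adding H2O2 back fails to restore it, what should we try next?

The rescue assumes that the treatment changed only one thing. Yet an agent that disturbs two related processes gives their combined effect under one name. The peptide GsMTx-4, used to block force-sensitive channels in clotting blood, also inhibits a platelet ATP receptor, exaggerating those channels' share.

Here the related process is superoxide accumulation. Restoring peroxide might leave it uncorrected, and we might wrongly dismiss oxidants altogether.

Repeated KI can raise the petal superoxide signal, for unknown reasons. Reports conflict, so measure it next. Stain sibling petals from every group for 30 minutes with 40 µM dihydroethidium for superoxide or 10 µM CM-H2DCFDA for peroxide. Allow for brighter dihydroethidium after KI, and if you find it, treat both changes as candidate causes of the altered gloss.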